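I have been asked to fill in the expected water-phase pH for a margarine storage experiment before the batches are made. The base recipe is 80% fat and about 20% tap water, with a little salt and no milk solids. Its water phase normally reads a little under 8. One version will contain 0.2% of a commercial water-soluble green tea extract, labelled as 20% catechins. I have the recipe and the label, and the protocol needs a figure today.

Catechins have pKa values near 8, which tempts me to write pH 6 to 7. But that ignores four fifths of the powder. Catechins keep best near or below pH 4, so the supplier may have added acid, and a few percent could exhaust the bicarbonate in tap water.

Dividing 2 g/kg by a water fraction of 0.20 gives about 10 g/L. For such a blend at that strength, I will enter roughly pH 4.3. This is provisional, since the figure rests on one product and added acid is only an inference.

I will check the specification for acidulants, carriers and solution pH, then measure our lot at 10 g/L in process water. To cover changes in supply, I will also make it up in distilled water. If that starts below 4.5 and takes more base to reach 4.5 than our water's alkalinity, both in meq/L, the water phase should lie below 4.5. Finally, I will melt the margarine at 80 °C and read the separated water at room temperature beside an extract-free control.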